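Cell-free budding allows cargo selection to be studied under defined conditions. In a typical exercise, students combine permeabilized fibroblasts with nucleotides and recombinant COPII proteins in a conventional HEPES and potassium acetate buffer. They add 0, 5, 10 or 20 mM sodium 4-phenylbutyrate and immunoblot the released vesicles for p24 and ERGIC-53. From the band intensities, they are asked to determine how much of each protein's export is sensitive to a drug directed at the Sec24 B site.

These bands arise when arginines in the B site capture carboxylates on export signals. The drug competes for those arginines, but acetate also binds them and is far more abundant. Conventional buffer can therefore weaken control bands and understate inhibition.

Substitute 110 mM KCl and 2 mM MgCl2 in 20 mM HEPES at pH 7.2. Extend the substitution to the last membrane wash and the protein stocks, and equalize sodium with NaCl. The evidence is structural and does not quantify the interference, so check it by running both anions at matched ionic strength, with and without drug.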